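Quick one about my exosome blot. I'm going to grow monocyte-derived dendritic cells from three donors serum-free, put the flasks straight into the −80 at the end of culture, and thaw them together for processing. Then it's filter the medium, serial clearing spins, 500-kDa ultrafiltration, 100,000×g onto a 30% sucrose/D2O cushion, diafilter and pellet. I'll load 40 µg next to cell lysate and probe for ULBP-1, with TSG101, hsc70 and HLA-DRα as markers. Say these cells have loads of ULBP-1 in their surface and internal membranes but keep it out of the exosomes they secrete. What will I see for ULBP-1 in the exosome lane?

The step that matters most is putting the flasks straight into the freezer. The cells are still in them, and freezing and thawing without cryoprotectant will rupture most of those cells into the medium. Their plasma membrane and internal membranes will fragment and reseal into vesicles, and endosomes will spill vesicles that were never secreted. On your premise, much of that membrane carries ULBP-1.

Would the purification remove it? Filtration and clearing spins take out nuclei and large debris, but small membrane vesicles get through. They are then retained at 500 kDa, overlap exosomes in density, collect in the sucrose/D2O cushion and pellet at the end. The cushion helps against soluble protein and dense aggregates, but it cannot separate similar vesicles by origin. Nor is this likely to be a trace contaminant. Cells hold far more membrane than they secrete during a culture, so even a small fraction surviving the clearing steps could rival or exceed the real exosomes in your 40 µg.

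Your markers won't warn you. TSG101, hsc70 and HLA-DRα will be present from the real exosomes and from the broken cells, and all three donors will share the same artefact.

You will most likely see a clear ULBP-1 band in the exosome lane, possibly a strong one relative to the lysate, even though the secreted exosomes contain none. It would look like a convincing positive result.

To avoid that, collect the medium from live cultures with good viability, spin out cells at about 300 × g and debris at about 2,000 × g, and only then freeze the supernatant. Add calnexin or GRP94 and GM130 to the blot to check for cellular membranes. Prepared that way, the exosome lane should show little or no ULBP-1 while the lysate stays strongly positive. Flasks that are already frozen can't reliably answer the question.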